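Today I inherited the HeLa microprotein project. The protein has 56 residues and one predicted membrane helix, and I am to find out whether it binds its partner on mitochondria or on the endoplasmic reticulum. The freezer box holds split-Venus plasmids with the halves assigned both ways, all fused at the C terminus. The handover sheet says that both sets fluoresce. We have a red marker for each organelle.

I could save dishes by using only the set with the lighter fragment on the microprotein. But even that fragment is bigger than the protein, and either half might obscure its sorting signal. Two sets that both light up need not light up the same membrane.

My core experiment is therefore four transfections, with each set meeting each marker, alongside negative and single-color controls. I will analyze the sets separately over three experiments, since pooling would blur any disagreement.

Swapping halves still leaves the same end covered, so I also need N-terminal microprotein fusions. Expression is my third variable. I will begin with the least DNA that gives usable signal and check whether the pattern survives a dose series.

If an organelle comes and goes, I will report every version and seek antibody staining of untagged protein before ruling it out. The basis for this precaution is limited and comes from plant overexpression, so I cannot say how likely trouble is in HeLa cells. These dishes will test it for my pair.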